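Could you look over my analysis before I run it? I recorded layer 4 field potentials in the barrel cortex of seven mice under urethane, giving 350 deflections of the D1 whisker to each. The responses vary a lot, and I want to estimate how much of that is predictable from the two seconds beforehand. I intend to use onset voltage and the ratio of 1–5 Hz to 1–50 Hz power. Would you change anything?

Keep your plan. The 1–5 Hz numerator needs retuning in awake animals, whose cortical states differ over a much broader frequency range. Your mice were under urethane, where slow fluctuations dominate, and the convention was built for such recordings.

Calculate your ratio from the two prestimulus seconds, and make sure no filter smears the response into the onset voltage. Fit on 70% of each animal's trials, then measure variance explained on the remainder. Confirm that shuffling trials abolishes the prediction, and state the band with your result.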